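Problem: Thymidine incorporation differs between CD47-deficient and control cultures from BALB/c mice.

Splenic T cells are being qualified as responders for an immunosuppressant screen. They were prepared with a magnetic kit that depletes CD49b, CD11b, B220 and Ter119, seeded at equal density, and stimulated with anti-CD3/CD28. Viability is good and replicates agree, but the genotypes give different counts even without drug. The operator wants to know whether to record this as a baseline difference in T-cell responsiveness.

Stain both genotypes for CD3, CD4, CD8, NKp46 and CD122 after isolation and in parallel wells at harvest. The last two replace NK1.1 in BALB/c. Immature NK cells lacking CD49b, CD11b and B220 escape this kit. CD47 loss increases their numbers and their division in stimulated cultures, and thymidine counts include them. Seed the desired T-cell number divided by the CD3+ fraction. If carryover differs, sort CD4+ and CD8+ cells from both groups and repeat the assay. The evidence is limited and comes from C57BL/6 mice, so let your own staining decide.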